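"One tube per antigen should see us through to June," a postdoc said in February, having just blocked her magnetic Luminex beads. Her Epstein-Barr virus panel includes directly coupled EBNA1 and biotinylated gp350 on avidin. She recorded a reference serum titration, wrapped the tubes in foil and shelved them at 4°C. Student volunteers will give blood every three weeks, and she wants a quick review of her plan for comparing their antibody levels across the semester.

Foil will not stop proteins ageing. By June, refrigerated beads could read high for one antigen and low for another, with the biotinylated gp350 the likeliest to shift. Rescaling whole plates would leave that error.

She should dispense one-run aliquots straight away and keep them dark at −80°C, thawing each just once. Both kinds of bead tolerate this in their usual buffer.

Months of frozen storage rest on practical experience alone. She should reserve a refrigerated set for a next-day titration against thawed beads, then watch each antigen's control signal on every plate.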